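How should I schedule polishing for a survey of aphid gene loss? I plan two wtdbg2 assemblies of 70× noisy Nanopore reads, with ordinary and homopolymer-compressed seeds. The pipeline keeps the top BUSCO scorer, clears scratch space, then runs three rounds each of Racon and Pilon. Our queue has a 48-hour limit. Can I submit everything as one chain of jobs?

Your chain has a step that chooses between two methods by total score and erases the loser. Whenever methods miss different items, even the lower scorer can hold some that the winner lacks. Your seed types probably detect different overlaps, so that step could erase the only assembled copy of a gene, which your survey would then count as an evolutionary loss.

These two wtdbg2 modes can differ in both genes and breakpoints, and merging can improve on either. Book two chains with a pause between them.

End the first after BUSCO, saving both drafts. Compare their complete gene identifiers, and align them to find spanned breaks. If they complement each other, run quickmerge with the more complete as query, `-ml 10000`, and `-l` near the other's N50. Accept the merge if it beats both unpolished inputs in completeness and contiguity without inflating duplication or size. Only then submit Racon and Pilon, on the assembly you accepted.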